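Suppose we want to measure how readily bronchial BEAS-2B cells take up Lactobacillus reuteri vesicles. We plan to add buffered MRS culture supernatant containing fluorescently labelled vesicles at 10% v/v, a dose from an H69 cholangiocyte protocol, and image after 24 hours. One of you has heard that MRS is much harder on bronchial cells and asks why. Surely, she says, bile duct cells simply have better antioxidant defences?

She has heard correctly about the effect. Roughly 3% MRS, with no bacteria ever grown in it, halves the BEAS-2B MTT signal in a day. H69 takes ten times as much. Buffered supernatant is about as toxic as the plain broth, so the broth accounts for most of the harm. At 10%, we would be imaging uptake by injured cells.

Her explanation is a reasonable hypothesis, but I would take away the word "surely". Cholangiocytes may have stronger enzymatic and antioxidant protection. The lines are also cultured differently, and that might be enough to separate them. Nor can I point you to the offending ingredient. So we work from measured tolerance.

First, dilute uninoculated, pH-matched MRS twofold from 40% to below 0.1% in our cell medium. Include untreated wells and cell-free blanks, incubate for 24 hours, and read MTT. Subtract the blanks and find the highest concentration that keeps about 90% of the untreated signal. That is our limit for anything delivered in broth.

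Second, since we want plenty of vesicles, put the supernatant through a 10 kDa filter and dilute the retained material in RPMI-1640 instead of MRS. It then takes six to nine times the dose to halve the BEAS-2B signal. We lose the small molecules, and the antibacterial activity with them, but our question concerns vesicles.

Third, titrate this preparation too, beside uninoculated broth filtered and labelled identically. The exchange leaves some toxicity, which over 48 hours begins near 5% in these cells.

Finally, compare fluorescence against that processed broth control, only at tolerated doses. A control can show us that cells are hurt, but it cannot keep them healthy.

For our experiment, then, we abandon the 10% supernatant and image retentate in RPMI-1640, starting below 5% and keeping doses that preserve about 90% of the signal or more.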